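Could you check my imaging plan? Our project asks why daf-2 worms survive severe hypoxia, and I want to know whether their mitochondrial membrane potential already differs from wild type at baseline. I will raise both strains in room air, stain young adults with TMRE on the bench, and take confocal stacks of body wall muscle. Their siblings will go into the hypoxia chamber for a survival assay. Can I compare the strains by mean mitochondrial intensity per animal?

Yes, use mean mitochondrial intensity as you planned.

That reading needs extra care when the imaged worms have been through severe hypoxia. TMRE then stains puncta as well as ordinary mitochondria, and in muscle nearly all of them coincide with mitochondrial protein aggregates. Wild-type animals form them, while daf-2 animals have far fewer or none. Since nobody knows whether their staining reflects potential, such a comparison calls for counting them and analyzing intensity with and without them.

Your imaged animals stay in room air, where these puncta are few. The siblings in the chamber supply only survival data, so nothing that forms in them enters your fluorescence measurement.

Stain both strains side by side with the same dye concentration and timing. Keep the laser power and detector gain fixed, and avoid saturated pixels. Code the files, outline the muscle mitochondria by one rule, subtract background and calculate one mean per animal. Repeat on independent days with your usual staining controls, and compare the strains directly without any correction for puncta.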